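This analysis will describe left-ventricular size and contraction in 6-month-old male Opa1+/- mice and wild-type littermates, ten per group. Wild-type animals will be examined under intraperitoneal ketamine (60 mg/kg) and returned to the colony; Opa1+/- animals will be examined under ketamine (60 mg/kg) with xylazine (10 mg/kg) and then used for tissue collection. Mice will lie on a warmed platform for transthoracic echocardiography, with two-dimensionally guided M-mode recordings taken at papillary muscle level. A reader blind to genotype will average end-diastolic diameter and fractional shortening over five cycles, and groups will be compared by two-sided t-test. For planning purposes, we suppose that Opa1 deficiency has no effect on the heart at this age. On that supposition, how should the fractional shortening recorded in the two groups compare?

Suppose we find a convincing difference between hearts that are really alike. Working backwards, the reader was blind, the imaging plane matched and the platform was warm. None of that can reveal what happened at injection, where only the mutants received xylazine.

Xylazine is an alpha-2 agonist that reduces sympathetic drive and markedly slows the mouse heart. Ketamine alone largely preserves sympathetic tone. As rough estimates, we might see 250–350 beats per minute with the combination against 500–650 with ketamine alone. Longer filling tends to enlarge the ventricle, while weaker adrenergic support reduces contraction. Could the extra filling preserve shortening? It may compensate partly, but is unlikely to offset the depression. A shift of roughly five percentage points could register with ten mice per group, and roughly ten or more is plausible here.

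We should therefore expect lower fractional shortening in the Opa1+/- group, probably significantly so and with a larger end-diastolic diameter, despite no genetic effect. Because drug and genotype coincide completely, statistical adjustment cannot separate them. We should image both groups under the same regimen, record heart rate, and give any additional anaesthetic for tissue collection only after the recordings.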